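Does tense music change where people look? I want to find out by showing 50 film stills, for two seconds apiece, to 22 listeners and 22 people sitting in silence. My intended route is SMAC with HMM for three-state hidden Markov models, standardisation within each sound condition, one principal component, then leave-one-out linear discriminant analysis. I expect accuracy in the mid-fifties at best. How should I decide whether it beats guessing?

Base the decision on 10 complete refits. With the recordings and pipeline you describe, mean accuracy shifts a few points from one random seed to another, enough to carry a weak result across the significance threshold. An ordinary permutation test holds the fitted models fixed and never sees that movement.

1. Drop the standardisation by sound condition, which feeds labels into the features and may enlarge the shifts. Estimate a common scaling, the component and the discriminant inside each training fold.
2. Write down 10 seeds and generate 2,000 reassignments of participants to music or silence.
3. Under each seed, refit all models and cross-validate with the real labels and those same reassignments.
4. Confirm that shuffled accuracy is near 50%. If it is much higher, revisit preprocessing and feature count, then rerun.
5. Tabulate mean accuracy, shuffled accuracy and p for all 10 seeds.

Accept a unanimous verdict when the accuracies differ little relative to their lead over chance. If only some seeds reach significance, publish the whole table and describe the music effect as fragile.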